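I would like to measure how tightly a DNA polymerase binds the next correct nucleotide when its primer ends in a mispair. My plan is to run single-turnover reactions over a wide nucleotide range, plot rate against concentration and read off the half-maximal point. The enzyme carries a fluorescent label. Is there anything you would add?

Such curves arise from binding, conformational changes and chemistry together. In T7 polymerase's extension of a T:T mismatch, the midpoint exceeds the dideoxy-primer net Kd over tenfold, even with a clean hyperbola and rapid release. Primer chemistry likely explains only part.

Call yours Km. If your label reports binding, titrate a dideoxy primer under identical conditions, from fiftyfold below Km until the inner-filter-corrected signal plateaus. Agreement within about twofold makes Km an approximate net Kd. Otherwise, withhold any affinity claim until you have fitted normal-primer stopped-flow traces jointly with product formation.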